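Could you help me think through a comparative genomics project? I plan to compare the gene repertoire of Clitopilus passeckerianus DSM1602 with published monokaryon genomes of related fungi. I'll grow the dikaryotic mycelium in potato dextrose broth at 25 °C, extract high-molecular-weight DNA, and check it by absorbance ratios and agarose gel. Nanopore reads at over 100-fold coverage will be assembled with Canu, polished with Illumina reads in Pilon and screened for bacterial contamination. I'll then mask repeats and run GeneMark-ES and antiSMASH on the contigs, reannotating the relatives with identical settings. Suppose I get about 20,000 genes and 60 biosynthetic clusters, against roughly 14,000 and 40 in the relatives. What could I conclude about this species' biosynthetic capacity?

Let's start with what these counts respond to. GeneMark-ES and antiSMASH count features in whatever contigs we supply, so a locus assembled twice gets counted twice. Our dikaryon carries two different haploid nuclei, while each relative contributes one. Where our two haplotypes are nearly identical, Canu collapses them, and where they diverge by more than a few percent, it tends to write separate contigs. Mushroom-forming fungi are often heterozygous enough for this to happen extensively.

Do our checks remove those copies? Pilon corrects bases, the contamination screen removes bacteria, and repeat masking generally leaves two-copy genes alone. Identical annotation settings simply count the extra alleles faithfully.

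Now let's imagine there is no expansion, and our fungus has 14,000 genes and 40 clusters per nucleus. If about 45% of the genome assembles twice, we get roughly 20,000 genes and 58 clusters, almost exactly our result. Cluster density is also essentially unchanged, at 3.0 per thousand genes against 2.9. Clusters split across contig ends could add a few counts, but with long reads that is probably minor, and it would hardly explain 6,000 extra genes.

We can tell alleles from real expansion using the data we already have. Retained haplotypes would give many duplicated BUSCO genes, long matching contig pairs at half the depth of collapsed regions, and an assembly larger than the haploid size estimated from Illumina k-mers. True extra loci present in both nuclei should have full depth.

So we can't yet conclude that this species has greater biosynthetic capacity. The likeliest reading is a repertoire similar to its relatives', inflated by uncollapsed haplotypes. We should run purge_dups or phase the assembly, or sequence a protoplast-derived monokaryon, then reannotate and compare cluster families per haploid genome. Any surplus that survives would support greater genetic potential, with actual compound production still to be shown.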